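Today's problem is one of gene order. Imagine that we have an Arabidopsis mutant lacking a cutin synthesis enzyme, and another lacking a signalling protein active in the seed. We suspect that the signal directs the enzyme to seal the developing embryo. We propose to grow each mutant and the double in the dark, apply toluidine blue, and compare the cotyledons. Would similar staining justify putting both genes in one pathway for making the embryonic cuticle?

It would not, and the reason is timing. Your hypothesis concerns an embryo, but you would be measuring a seedling. Three or more signalling mutants do leak at both stages. Yet we also know of a cutin-biosynthesis mutant that leaks as an etiolated seedling while its fully expanded, immature embryos stain much as wild type does. Two plates can look alike and conceal quite different embryos.

So we open the seeds. Mark the flowers at anthesis, and find an age when your wild-type embryos have finished expanding, are still immature, and shut out the dye. Dissect siliques of that age from both single mutants, the double, wild type and a known leaky line, say ale1-4. Throw away anything you nick.

Now look at the stages, because equal age does not guarantee equal development. Under the electron microscope the cuticle appears continuous from heart stage, but wild-type dye uptake shows its first clear fall only at mid torpedo, and it keeps falling afterwards. A lagging embryo can be blue simply because it is young.

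Put the embryos in baskets. A reasonable first recipe is one minute in 0.05% weight per volume toluidine blue with 0.4% Tween-20 by volume, then five generous rinses in tap water. Read your controls first. Blue wild type or pale ale1-4 sends you back to your staging, handling or dye. When they are right, score some 30 embryos per genotype.

Keep the seedlings as support. Plate and stratify the seeds, allow six hours of light and four dark days, flood with the same stain for a minute, rinse gently and score the cotyledons.

A genotype that leaks at both stages has an embryonic barrier defect. If your enzyme mutant leaks only as a seedling, soak fresh embryos for longer, with wild type alongside, in case the defect is subtle. Still no difference? Then say that its leak is detectable only later, without declaring the embryo normal, and leave that arrow out of your embryonic pathway.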